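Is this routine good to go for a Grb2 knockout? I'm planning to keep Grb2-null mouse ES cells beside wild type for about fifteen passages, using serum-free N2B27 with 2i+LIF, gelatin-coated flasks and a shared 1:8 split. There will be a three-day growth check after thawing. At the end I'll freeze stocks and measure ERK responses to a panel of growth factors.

Best answer: You are letting three days of growth vouch for many weeks, in a signalling mutant kept in minimal medium. A short test can't detect a decline that starts later. Nor does inhibiting one downstream branch guarantee that removing an upstream component costs nothing.

Grb2 links FGF receptors, among others, to the ERK pathway. If your cells needed it for sustained growth under 2i, they could pass your check and then dwindle under repeated 1:8 splits, before you had frozen anything.

The reason to wonder is that Fgf4-null mouse ES cells can suffer a severe proliferation defect over long-term culture in serum-free 2i+LIF, where MEK is inhibited already. For them, the advice is to maintain in 2i+LIF with 10% fetal bovine serum and withdraw it at least one day before experiments. The evidence is thin and the cause unknown, so neither the defect nor the remedy can be assumed for Grb2.

I'd freeze stocks at the start, then run the knockout with and without 10% serum, plotting cumulative doublings against wild type over all fifteen passages. Never split more thinly than the measured fold expansion. If the serum-free culture keeps up, use it. If it slows and serum helps, maintain both lines with serum, and remove it at least a day before stimulating them.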